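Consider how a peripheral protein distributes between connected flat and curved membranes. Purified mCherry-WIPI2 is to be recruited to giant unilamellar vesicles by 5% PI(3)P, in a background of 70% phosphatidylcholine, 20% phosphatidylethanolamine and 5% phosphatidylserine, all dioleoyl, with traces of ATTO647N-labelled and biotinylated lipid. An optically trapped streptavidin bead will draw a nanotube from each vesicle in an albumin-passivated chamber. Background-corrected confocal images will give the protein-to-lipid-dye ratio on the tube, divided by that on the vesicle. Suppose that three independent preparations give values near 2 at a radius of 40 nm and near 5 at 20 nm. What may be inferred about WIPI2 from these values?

The obvious reading is that WIPI2 prefers curved membrane. Dividing by the lipid dye corrects for the amount of membrane imaged, so a protein indifferent to curvature would give a value near 1. Instead, WIPI2 is about twice as dense on a 40 nm tube as on the nearly flat vesicle, and five times as dense on a 20 nm tube.

That reading could be undone if PI(3)P itself gathered in the tube and WIPI2 merely followed it. The question is whether a lipid could sort strongly enough. Fivefold enrichment requires a free energy advantage of about 1.6 kT per molecule. A lipid occupies only about 0.7 nm², and a 20 nm radius is a gentle bend on that scale. Taking a monolayer bending stiffness of roughly 10 kT and a generous spontaneous curvature of 0.3 per nm, the gain is roughly 10 × 0.7 × 0.3/20, or 0.1 kT. That gives an enrichment of around 10%. Even with WIPI2 binding two PI(3)P molecules, the protein ratio would reach only about 1.2. The lipid dye is subject to the same limit, so its redistribution cannot supply the difference.

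Lipids can sort more strongly when they move collectively, as in a mixture close to phase separation, but these dioleoyl lipids form a well-mixed fluid membrane. Any PI(3)P carried into the tube by bound WIPI2 would be a consequence of the protein's preference. A protein, with its larger footprint and potential to insert into the bilayer, can readily gain the energy needed.

The obvious reading therefore holds. Membrane-bound WIPI2 senses curvature, favouring the positively curved outer surface of the tube, with enrichment rising from about twofold to fivefold as the radius narrows from 40 to 20 nm.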